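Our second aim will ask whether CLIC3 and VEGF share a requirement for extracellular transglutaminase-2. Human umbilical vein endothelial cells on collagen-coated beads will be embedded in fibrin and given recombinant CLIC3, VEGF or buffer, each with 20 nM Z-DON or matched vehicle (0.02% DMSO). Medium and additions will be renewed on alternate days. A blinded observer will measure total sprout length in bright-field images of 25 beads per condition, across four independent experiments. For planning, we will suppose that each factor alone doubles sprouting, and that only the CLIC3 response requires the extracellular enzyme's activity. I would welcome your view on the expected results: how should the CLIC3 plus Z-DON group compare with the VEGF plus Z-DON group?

The comparison depends on Z-DON travelling from the medium, through the fibrin, to transglutaminase-2 around the sprouts. Some could bind proteins or decompose along the way, and 20 nM is near its reported half-inhibitory concentration for the purified enzyme. However, a small peptide inhibitor should cross a hydrated gel within roughly hours, while sprouting takes days. It also reacts irreversibly with the active enzyme, so inhibition accumulates, and renewal supplies inhibitor for newly released enzyme. Losses could leave a partial response but are unlikely to erase the contrast. Delivery of CLIC3 and VEGF is already covered by the assumption that each doubles sprouting.

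Z-DON could also enter cells and inhibit intracellular transglutaminase-2, potentially affecting the VEGF response. Although it is membrane permeable, substantial intracellular inhibition generally takes micromolar concentrations, and the cytosolic enzyme is mostly held closed by GTP and low calcium. At 20 nM, the extracellular pool is the likely target.

Another possible destination is factor XIIIa, the related transglutaminase that accompanies fibrinogen and cross-links the gel. Inhibiting it could change sprout length under either stimulus. Z-DON strongly prefers transglutaminase-2, however, and much of the cross-linking occurs as the gel sets, before treatment. Any appreciable general effect on the matrix should also appear in the buffer plus Z-DON group. The DMSO is low and matched.

The CLIC3 plus Z-DON group should therefore sprout clearly less than the VEGF plus Z-DON group. With buffer set to 1, CLIC3 should fall from about 2 to near 1, while VEGF should remain near 2. That gives roughly half the total sprout length, or somewhat more than half if inhibition is incomplete, and would indicate that the two factors do not share the requirement.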